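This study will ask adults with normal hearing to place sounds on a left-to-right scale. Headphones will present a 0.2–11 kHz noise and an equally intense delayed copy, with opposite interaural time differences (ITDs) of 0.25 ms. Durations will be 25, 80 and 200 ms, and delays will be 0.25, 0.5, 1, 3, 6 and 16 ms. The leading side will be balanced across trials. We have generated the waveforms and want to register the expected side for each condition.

We will base predictions on the whole spectrum and on momentary timing. Long-term phase favors neither side, and letting levels at 500–750 Hz settle the matter would wrongly select the lag at 0.5 ms.

We will first calculate gains at every frequency f, using 2|cos(πf(D+T))| for the ear on the leading side and 2|cos(πf(D−T))| for the other, where D is delay and T is ITD magnitude. At 0.25 ms, the ear on the lagging side is never weaker, so we predict that side. From 0.5 ms, level differences alternate and should have little net influence, so we predict the leading side.

We also expect the overlap to favor the lead. Cochlear filtering produces deep envelope fluctuations, with ITDs tending toward the lead during rises and the lag during falls. We will estimate this bias as follows.

1. We will sum both noises at each ear and apply gammatone filters covering 0.2–1.5 kHz.
2. We will extract Hilbert envelopes and phases, dividing the interaural phase difference by 2πf to obtain instantaneous ITD.
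3. For each band and ear, we will convert the envelope derivative to z using its mean and standard deviation during the overlap.
4. We will compute 1/(1+exp(−z)) for each ear and multiply the two weights.
5. We will accumulate weighted ITD histograms over the entire stimulus, average across bands and 100 tokens, and examine shift and skew.

The unweighted overlap histogram should center near zero, and weighting should leave it unshifted for independent noises.

Participants will also judge independent noise pairs. Subtracting those responses from responses to identical pairs will estimate the overlap's contribution, which should grow with duration and vanish by delays of about 16 ms. We will permit reports of two images, which are common beyond roughly 4 ms.

Because envelope weighting is plausible but unproven, we will compare its bias with that behavioral estimate. We will pilot the two shortest delays and report no angles without calibration.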